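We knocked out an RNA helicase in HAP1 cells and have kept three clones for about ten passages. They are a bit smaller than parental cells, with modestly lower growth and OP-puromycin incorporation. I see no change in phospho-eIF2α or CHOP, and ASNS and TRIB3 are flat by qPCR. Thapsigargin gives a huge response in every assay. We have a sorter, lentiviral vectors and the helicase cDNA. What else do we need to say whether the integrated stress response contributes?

You need a measurement of ATF4 translation. After ten passages, feedback and adaptation may have dampened every marker you checked, even if a mild response persists. Your thapsigargin result does not establish that those assays could see a small change.

1. Use a reporter with a red fluorescent protein downstream of ATF4's two upstream open reading frames. Include GFP under its own copy of the same promoter, which accounts for promoter activity and your clones' lower translation.
2. Transduce parental cells and all three clones at under 50%, and sort them with identical gates.
3. Give every line vehicle or 500 nM ISRIB for 24 hours. Check reporter induction with 250 nM thapsigargin overnight. These are K562 doses, so titrate them for HAP1.
4. Acquire at least 5,000 single cells per sample on each of four days.
5. Compute red/GFP per cell, then R = sample median / same-day vehicle-treated parental median. Count days as replicates, and add more if their scatter obscures the difference.
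6. Express the helicase with a blue fluorescent tag, or the tag alone, and compare R among blue-positive cells.

Call the response active if R is reproducibly above 1 across clones and both ISRIB and the helicase return it toward parental levels.

Plot the colors separately, because a drop in GFP can mimic activation. ISRIB may also lower the parental ratio, so test the genotype-by-treatment interaction. Expect small shifts. Experience with this approach is narrow, and it has no established fold-change threshold. If possible, confirm that endogenous ATF4 gains ribosome footprints without a matching rise in mRNA.

Finally, test what the response contributes. Keep cells in ISRIB or vehicle for seven to nine days and assess size, translation and growth individually, since they need not all recover.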